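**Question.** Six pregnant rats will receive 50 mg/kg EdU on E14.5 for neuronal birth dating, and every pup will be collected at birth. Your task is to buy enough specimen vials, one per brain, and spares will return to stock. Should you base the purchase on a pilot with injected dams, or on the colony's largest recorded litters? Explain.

**Model answer.** Records from untreated animals are being applied to exposed ones, and a strong exposure can injure what it is meant to measure. Similarly, concentrated pyridine distorts yeast heme assays, probably by damaging the cells.

EdU above about 25 mg/kg can indeed reduce rat litters, probably by harming dividing cells. Someone needing a minimum number of pups should therefore use 10 to 25 mg/kg before adding dams.

Buying vials, however, requires only an upper limit. Embryo loss can only lower the count, leaving spares that go back on the shelf. No pilot is needed, so buy six times the largest recorded litter size.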